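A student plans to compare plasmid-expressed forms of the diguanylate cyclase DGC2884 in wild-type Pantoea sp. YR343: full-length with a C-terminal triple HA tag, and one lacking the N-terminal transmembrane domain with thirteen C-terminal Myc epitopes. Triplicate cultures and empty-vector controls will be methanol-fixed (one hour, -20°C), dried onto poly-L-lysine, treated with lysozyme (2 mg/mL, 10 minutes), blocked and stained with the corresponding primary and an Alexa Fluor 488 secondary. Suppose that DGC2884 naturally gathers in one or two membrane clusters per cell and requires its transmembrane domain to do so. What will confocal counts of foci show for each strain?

A focus appears when tagged protein is concentrated enough in one place to stand out from the rest of the cell. Methanol fixes proteins by precipitating them roughly where they are, and lysozyme opens the cell wall so that antibodies can enter. Full-length DGC2884 has its transmembrane domain, so it should enter the membrane and gather in the usual clusters. The truncated protein lacks the domain needed for this and should spread through the cytoplasm.

The two forms carry different tags, so it is worth asking whether detection alone could create or hide a difference. For the truncated form to lose its foci artificially, its tag would have to be much harder to detect. Thirteen Myc epitopes should, if anything, give more signal than three HA epitopes. The Myc repeats are also charged and flexible, so they are unlikely to drive clustering themselves. Different tags prevent a fair comparison of protein amounts by brightness, but the measurement here is whether the signal within each cell is punctate or diffuse. Both strains receive the same fixation, and the empty-vector controls will reveal any spots caused by the antibodies. The tag difference should therefore leave the result intact.

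Some cells will go unstained because plasmid expression and permeabilisation vary, and two clusters closer than roughly 250 nm will be counted as one. These effects will lower the counts somewhat without erasing the contrast between strains.

Across the three cultures, the full-length HA strain should show mostly one or two discrete foci per stained cell, at the cell edge or poles. The truncated Myc strain should show diffuse fluorescence, with no foci in most cells and only an occasional spot. The empty-vector controls should show faint background and essentially no foci.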